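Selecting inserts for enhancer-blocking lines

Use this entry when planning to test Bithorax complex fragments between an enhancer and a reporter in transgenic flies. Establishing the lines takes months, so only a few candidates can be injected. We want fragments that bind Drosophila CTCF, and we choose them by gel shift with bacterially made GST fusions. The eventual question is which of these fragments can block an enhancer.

1. Screen with full-length GST-CTCF, initially 0.2 μg per reaction. An equal mass of the 11 fingers misses some Bithorax sites, which would then never reach a fly.
2. Require a shift with a known site, and none with GST alone or unrelated DNA, to exclude failed or nonspecific reactions.
3. Retest anything rejected using only the fingers, even if their control worked, because they detect some sites while missing others.
4. Label hits "binds in vitro", since occupancy in flies requires chromatin immunoprecipitation.
5. Choose the inserts for injection from the full-length hits.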